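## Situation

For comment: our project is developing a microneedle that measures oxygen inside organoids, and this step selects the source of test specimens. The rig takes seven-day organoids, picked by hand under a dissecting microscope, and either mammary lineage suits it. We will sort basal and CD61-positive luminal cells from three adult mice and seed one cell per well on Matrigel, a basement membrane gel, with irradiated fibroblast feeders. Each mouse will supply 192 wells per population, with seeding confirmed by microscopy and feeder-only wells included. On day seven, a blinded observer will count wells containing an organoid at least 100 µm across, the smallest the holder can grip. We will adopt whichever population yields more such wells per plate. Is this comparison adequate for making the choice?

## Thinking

What we need from this step is a supply of organoids the holder can grip, so let's ask whether anything could make the winning count differ from the usable yield.

The feeders come to mind first. Irradiation stops them dividing, but they remain living cells that can pull together into clumps on Matrigel and might pass for organoids. However, the feeder-only wells would show whether such clumps reach 100 µm, and the observer is blinded. Feeders also secrete growth factors, and Matrigel supplies signals as well as support, so either could favour one lineage. That would matter if we were claiming an intrinsic difference in growth potential. Here they are part of the production method, and any advantage they give is one we get to keep.

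Sorting deserves the same thought. The CD61 antibody binds an integrin and could affect attachment, while the sorter may damage one population more than the other. But future specimens will go through that same sort, so those losses belong in the comparison. Microscopy at seeding deals with empty wells and doublets.

Then there is shape. From what I know of mammary cultures, luminal progenitors tend to make hollow cysts and basal cells make denser structures, so equal diameters need not mean equal cell numbers. That could change the oxygen profile, but we have already established that either lineage suits the rig. Diameter is what the holder requires, and it is being scored on the day of use. Counting positive wells also fits hand picking, since each offers a specimen to collect.

Could the numbers mislead us? There are 576 wells per population, with both populations drawn from each of three mice. That should expose a large, consistent difference. It might not resolve a small one, but choosing wrongly between nearly equal sources would cost us very little.

I am confident that the comparison is adequate for this choice. Let's run it as described and adopt the population that gives more qualifying wells per plate.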